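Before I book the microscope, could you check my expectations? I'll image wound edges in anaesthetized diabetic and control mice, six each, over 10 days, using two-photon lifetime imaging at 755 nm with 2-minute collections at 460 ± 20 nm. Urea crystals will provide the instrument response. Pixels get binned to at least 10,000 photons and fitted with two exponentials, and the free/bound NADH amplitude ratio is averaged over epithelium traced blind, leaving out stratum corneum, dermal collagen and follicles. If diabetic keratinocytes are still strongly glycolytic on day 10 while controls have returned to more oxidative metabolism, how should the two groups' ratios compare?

The expectation rests on free NADH having a short lifetime, roughly 0.4 ns, and protein-bound NADH a longer one, roughly 2 to 3 ns. Glycolytic cells generally carry a larger free fraction, and 755 nm excitation with 460 nm detection suits that measurement.

The light also excites NADPH and keratin, and bound NADH itself has several lifetimes, so two exponentials are an approximation. To erase or reverse the comparison, however, those extra signals would have to be substantial and differ between groups in the opposing direction. Excluding stratum corneum, follicles and collagen removes the strongest contaminants, and the filter rejects most flavin emission. With 10,000 photons, the well-separated short and long components can be fitted stably. What remains should shift absolute ratios more than their order.

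Anaesthesia, besides immobilizing the mouse, can cool the skin, reduce oxygen delivery and inhibit mitochondrial respiration, which may raise free NADH. Both groups share that exposure, and controls would have to become markedly hypoxic or inhibited to lose the contrast. That is unlikely with warming, steady breathing and no pressure on the wound. Likewise, two minutes of scanning at ordinary imaging power should perturb little, provided the count rate stays steady.

The urea never touches the tissue and only supplies an effectively instantaneous second-harmonic signal. That signal falls near 378 nm, so the instrument response needs recording through a filter that passes it, ideally on the same detector.

Under the stated biology, the diabetic group should have the higher free/bound NADH ratio on day 10. Both groups will probably be elevated during early repair, with controls then falling towards the value for unwounded epithelium while diabetic wound edges stay high. The plan is suitable for detecting that difference.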